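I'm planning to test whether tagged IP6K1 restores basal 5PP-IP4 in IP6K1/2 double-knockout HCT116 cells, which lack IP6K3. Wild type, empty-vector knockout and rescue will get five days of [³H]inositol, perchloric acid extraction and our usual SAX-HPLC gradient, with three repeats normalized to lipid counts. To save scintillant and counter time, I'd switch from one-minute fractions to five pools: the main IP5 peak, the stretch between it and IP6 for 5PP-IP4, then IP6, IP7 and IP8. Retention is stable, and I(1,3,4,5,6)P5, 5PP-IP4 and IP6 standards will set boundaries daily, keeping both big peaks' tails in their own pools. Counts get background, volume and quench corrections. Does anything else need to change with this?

Basal 5PP-IP4 is a small signal between two very large ones, so my first worry is spillover from IP5 and IP6. Stable retention, daily standards and boundaries that contain both tails deal with that reasonably well. Larger, saltier pools will count differently, but the volume and quench corrections cover this, and lipid normalization handles differences in labeling.

What troubles me more is calling everything in that stretch 5PP-IP4. Assigning counts by retention window works when one compound dominates it, as in an enzyme reaction supplied with a single IP5 isomer. Five days of labeling marks the cell's other inositol phosphates too. Minor IP5 isomers can elute after I(1,3,4,5,6)P5 and before IP6, near or with PP-IP4. The three standards show where those three compounds run, but cannot show that nothing else runs there.

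At basal levels, those isomers could supply much of the pool. The knockout should make essentially no 5PP-IP4, yet could retain substantial counts in the window. Could I simply subtract that as background? Only if the other species stay constant across the lines, and removing or overexpressing an IP6 kinase may alter them. A real rescue could be obscured, or a shift in an IP5 isomer could pass for one. Recovery of IP7 would show that the tagged enzyme works without identifying these counts.

Keeping one-minute fractions would preserve peak shape and reveal neighbors, though it would not expose exact coelution. For that I need a chemical distinction. DIPP1 removes the pyrophosphate's terminal phosphate, returning 5PP-IP4 to IP5, while ordinary IP5 isomers should remain unchanged.

I would pool the other four regions but keep one-minute fractions between IP5 and IP6. Before the full repeats, I would also split one neutralized extract from each line for mock and DIPP1 treatment, with a parallel standard-spiked aliquot confirming complete digestion. If the candidate peak disappears with DIPP1 and is absent from the knockout, integrate it directly thereafter. If resistant counts underlie it, use paired digests throughout and report only the DIPP1-sensitive portion, relative to the knockout, as 5PP-IP4.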